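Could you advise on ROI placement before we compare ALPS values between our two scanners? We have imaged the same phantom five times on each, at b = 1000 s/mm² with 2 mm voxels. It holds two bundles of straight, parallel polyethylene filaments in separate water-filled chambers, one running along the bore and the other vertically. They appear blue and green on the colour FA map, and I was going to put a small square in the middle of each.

Go ahead with those squares. In a brain, colour would be insufficient, because left–right fibres can hide within blue or green voxels and inflate ALPS. There you would first black out voxels whose middle-to-smallest eigenvalue ratio exceeds about 1.8. Each of your chambers holds filaments running one way, so there are no crossings to find.

Centre a 2 × 2 voxel ROI in each bundle on the ordinary map, clear of the walls. Calculate (Dxx,blue + Dxx,green) / (Dyy,blue + Dzz,green), keeping phantom alignment and ROI positions the same on both scanners.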